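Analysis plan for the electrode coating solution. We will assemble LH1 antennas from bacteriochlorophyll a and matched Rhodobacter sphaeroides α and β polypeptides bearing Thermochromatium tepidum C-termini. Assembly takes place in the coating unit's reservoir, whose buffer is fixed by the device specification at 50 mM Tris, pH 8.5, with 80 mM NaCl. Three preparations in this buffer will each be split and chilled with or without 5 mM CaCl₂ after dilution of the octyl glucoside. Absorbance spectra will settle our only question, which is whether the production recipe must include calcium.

We will compare the paired portions directly in the reservoir buffer.

Salt can mislead when the question is whether this chimera is capable of assembling without calcium at all. It does so weakly at an ionic strength near 0.02 M, but that assembly can disappear from view near 0.06 M, making a helpful ion seem indispensable. Our question concerns a buffer that the device dictates. Any suppression in that buffer will also occur in production, so it belongs in the measurement, and a low-salt result could not change the recipe.

For each preparation, we will record both spectra after equal chilling times, subtract the buffer blank, and measure the near-infrared LH1 band above its local baseline. We will tabulate the three pairs and compare each yield with the amount needed for coating. The conclusion will be worded as applying to the reservoir buffer.

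If the calcium-free portions consistently supply enough LH1, we will leave calcium out. If only the supplemented portions do, we will write 5 mM CaCl₂ into the recipe.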